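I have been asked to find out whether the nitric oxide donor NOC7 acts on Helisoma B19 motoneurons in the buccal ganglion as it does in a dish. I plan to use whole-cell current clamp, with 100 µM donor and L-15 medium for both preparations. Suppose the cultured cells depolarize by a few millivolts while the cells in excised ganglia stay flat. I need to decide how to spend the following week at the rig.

My first impulse would be to hunt for inhibitory synapses, but that skips something. The ganglion makes nitric oxide itself, and its synthase activity masks this very response in B19. Blocking the enzyme brings the response back, so that gets the week.

I will incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, then give the same 100 µM NOC7. The donor needs no enzyme to release NO, and I should see about 3 mV of depolarization. Other ganglia will sit equally long in vehicle, so that I can exclude time and solvent.

I also want resting potentials before the donor goes in. Ambient NO might already depolarize B19 as far as NO can, although it might instead keep an inhibitory circuit running. I will favor the first idea only if the inhibited cells alone respond and start about 3 mV more negative.

Cadmium would confuse matters, because it cuts the response even in isolated cells. I will order the two inhibitors today.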